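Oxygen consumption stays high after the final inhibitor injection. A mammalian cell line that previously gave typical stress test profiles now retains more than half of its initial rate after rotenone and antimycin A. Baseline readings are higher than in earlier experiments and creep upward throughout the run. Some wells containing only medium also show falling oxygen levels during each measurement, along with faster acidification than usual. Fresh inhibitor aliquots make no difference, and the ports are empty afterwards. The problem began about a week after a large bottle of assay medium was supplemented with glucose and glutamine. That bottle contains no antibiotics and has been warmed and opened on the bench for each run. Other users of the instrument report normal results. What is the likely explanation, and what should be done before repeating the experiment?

The assay medium is almost certainly contaminated, most likely with bacteria. Oxygen consumption and acidification in wells without cells point to something growing in the medium, and many bacteria are insensitive to rotenone and antimycin A. Their growth also explains the rising baseline, and the bottle's history fits. Empty ports, fresh inhibitors and other users' normal results argue against injection, drug or instrument faults.

Before repeating the experiment:

1. Take the bottle out of use and examine a sample by phase contrast at 400x, after pelleting if necessary. Clear medium can still be contaminated. Incubating some on nonselective agar at 37 °C for one to two days provides confirmation.
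2. Run a plate without cells, comparing old medium, fresh medium, and fresh medium plus each supplement stock. This is the quickest functional test. Look at raw oxygen and pH levels, because background correction can hide the problem.
3. Discard the bottle and any inhibitor solutions made with it. Replace the glucose and glutamine stocks unless they test clean, and clean the water bath and pipettes.
4. Inspect the cell cultures. If they never met this medium before assay day, they are probably fine, but thaw a new vial if you see microbes.
5. From now on, supplement only the day's volume in a hood, typically with 10 mM glucose and 2 mM glutamine. Check that the pH is 7.4 at 37 °C, filter at 0.2 µm and discard leftovers. Filtering or adding antibiotics will not rescue the old bottle, since its composition has already changed.

In the repeat, blanks should stay flat and residual respiration should return to its earlier level, often 10 to 25% of baseline. If blanks still consume oxygen, replace the calibrant, hydration water and reservoirs. If only wells with cells remain abnormal, suspect the culture itself.

Exclude runs made since the problem began, and review earlier ones using that bottle. Microbial growth varies between wells, so subtraction cannot reliably correct them.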